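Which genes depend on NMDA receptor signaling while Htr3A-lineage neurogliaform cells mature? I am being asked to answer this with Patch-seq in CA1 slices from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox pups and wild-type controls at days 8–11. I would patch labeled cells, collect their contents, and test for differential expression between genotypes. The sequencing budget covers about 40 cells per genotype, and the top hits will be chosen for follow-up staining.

A genotype comparison would dilute the genes I want. Roughly half the labeled mutant cells will have NMDA/AMPA ratios above 1, and only around a quarter will have no synaptic NMDA current. Missing Grin1 reads cannot sort them, because single-cell sequencing often misses transcripts.

Before each harvest, I will stimulate stratum lacunosum-moleculare with inhibition blocked, recording peak AMPA at −70 mV and then peak NMDA at +50 mV in 5 μM DNQX at the same intensity. Each tube gets its ratio and absolute NMDA amplitude. Cells below 1 with little NMDA current form my test group. Escapers might be partly depleted, so reporter-negative neurogliaform cells and wild types join them as separate controls, all handled identically.

Why do so many escape? The cause is unsettled. Htr3A-Cre may recombine Grin1 incompletely, but Nkx2.1-Cre, which works efficiently, targets another lineage, so lineage could also explain the contrast.

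Sorting applies either way. I will request about twice the mutant recordings and prioritize genes that distinguish the low group from all three controls.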